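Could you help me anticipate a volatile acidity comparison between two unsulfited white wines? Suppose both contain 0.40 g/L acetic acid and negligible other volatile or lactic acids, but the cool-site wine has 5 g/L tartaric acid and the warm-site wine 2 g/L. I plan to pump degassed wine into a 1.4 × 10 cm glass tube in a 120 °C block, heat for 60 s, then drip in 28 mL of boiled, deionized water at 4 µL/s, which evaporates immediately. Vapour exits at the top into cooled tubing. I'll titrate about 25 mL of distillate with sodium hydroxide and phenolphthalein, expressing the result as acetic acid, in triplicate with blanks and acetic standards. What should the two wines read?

The measurement depends on steam removing acetic acid while leaving tartaric acid behind. Both wines contain about 6.7 mM acetic acid, mostly undissociated at wine pH. For an aliquot small enough to evaporate in this tube, the steam from 28 mL of water over nearly two hours should be ample to strip it.

Tartaric acid could nevertheless reach the receiver and consume titrant. The extra 3 g/L in the cool-site wine is equivalent to at most 2.4 g/L acetic acid, so roughly 1% carryover would open a gap of 0.02 g/L. Evaporation cannot plausibly supply that much, because tartaric acid and its potassium salts have negligible vapour pressure at 120 °C, and the acid melts only near 170 °C. Spray is more credible, but the water feed produces roughly 7 mL of steam per second, rising at only 4 to 5 cm/s. Coarse droplets should fall back or strike the wall, and fine mist is unlikely to carry 1% of the residue unless the wine visibly foams or spatters up to the outlet.

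The opposite concern is that the less acidic wine might retain acetate as a salt when it dries, a loss that pure acetic standards would not reveal. However, even 2 g/L tartaric acid is about 13 mM, twice the acetic acid concentration. At ordinary wine pH, much of it is hydrogen tartrate, which can supply protons to the small acetate fraction as steam removes the free acid. Appreciable retention would require an unusually neutralized wine.

Both wines should therefore read about 0.40 g/L as acetic acid after blank correction, with any slight shortfall in recovery largely shared. The difference in tartaric acid should produce no meaningful difference in volatile acidity.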